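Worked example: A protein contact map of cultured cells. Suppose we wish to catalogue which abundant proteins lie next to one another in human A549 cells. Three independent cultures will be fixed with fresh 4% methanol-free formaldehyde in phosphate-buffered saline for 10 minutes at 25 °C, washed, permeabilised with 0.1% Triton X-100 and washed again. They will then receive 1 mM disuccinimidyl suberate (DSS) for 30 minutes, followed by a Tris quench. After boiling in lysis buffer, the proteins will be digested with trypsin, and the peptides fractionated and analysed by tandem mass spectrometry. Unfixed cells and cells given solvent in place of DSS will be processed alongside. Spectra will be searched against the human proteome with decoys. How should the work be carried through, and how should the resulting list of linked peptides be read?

Suppose our map proves wrong despite clean controls. Could formaldehyde have occupied the lysines that DSS needs? It would have to block most of them persistently. After only ten minutes of fixation, many adducts are reversible and dissociate during washing, while stable bridges occupy a minority of sites. We should retain plenty of amines, and severe blocking would show up as poor yield against the unfixed cells.

A less visible failure is false protein pairs hiding within a good overall error rate. Links within proteins are more numerous and reliable, so pooling them with links between proteins can conceal errors. We avoid that by estimating the two false discovery rates separately.

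We can therefore proceed as planned, using amine-free washes before DSS, quenching with Tris, and heating to reverse most formaldehyde links while the DSS amides survive. We digest, enrich linked peptides by size exclusion or cation exchange, and search with allowance for missed cleavages and single-ended DSS, at about 1% false discovery for protein pairs. Solvent controls should yield almost no links.

We read reproducible links as residues, mostly lysines, within roughly 30 Å at their alpha carbons in the fixed cells. They catalogue proximity among abundant proteins, without proving binding, and missing links do not establish separation.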